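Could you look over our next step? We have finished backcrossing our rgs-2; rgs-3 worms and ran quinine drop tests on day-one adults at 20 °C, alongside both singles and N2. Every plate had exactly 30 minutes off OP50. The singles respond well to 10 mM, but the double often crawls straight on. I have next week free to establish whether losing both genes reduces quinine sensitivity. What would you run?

Run all four strains at 10, 30, 45 and 60 minutes off food, with fresh worms and N2 at every point. Your matched wait may give the wrong direction, because singles turn from defective to hypersensitive around 30 minutes, while the double takes 45–60.

Use buffer, 1 mM and 10 mM quinine, and plot each mutant's responding fraction minus N2's at the same time. Recovery at 10 mM with hypersensitivity at 1 mM would argue against reduced sensitivity. Evidence for these timings is thin, so go beyond an hour if a curve keeps climbing.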